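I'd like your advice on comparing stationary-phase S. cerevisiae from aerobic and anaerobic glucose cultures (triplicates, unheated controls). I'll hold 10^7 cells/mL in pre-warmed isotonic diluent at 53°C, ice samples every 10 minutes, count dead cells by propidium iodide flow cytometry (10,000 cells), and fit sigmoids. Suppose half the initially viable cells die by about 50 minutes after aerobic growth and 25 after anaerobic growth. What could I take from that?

My first thought is about what counts as dying here. Propidium iodide reports membrane failure, and at 53°C yeast can lose the ability to divide well before it stains. I would therefore expect colony-forming survival to fall sooner than these curves suggest. To erase a twofold difference, though, that lag would have to differ greatly between the cultures, and the direction fits the stress resistance that yeast develops during respiratory growth after glucose runs out.

I also wonder about the anaerobic medium, because yeast cannot make sterols or unsaturated fatty acids without oxygen. If ergosterol and Tween 80 or equivalents were omitted, lipid depletion could explain much of the gap. The difference would still be real, but specific to that medium. With the usual supplements, I would count remaining membrane differences as part of anaerobic growth.

I would take it that these aerobically grown stationary-phase cells resist heat-induced membrane failure for about twice as long at 53°C, with midpoints of 50 versus 25 minutes. I would report those as times to 50% loss of dye exclusion, stating the medium and harvest age. They aren't decimal reduction times, and I would plate samples before using them to predict actual kill.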